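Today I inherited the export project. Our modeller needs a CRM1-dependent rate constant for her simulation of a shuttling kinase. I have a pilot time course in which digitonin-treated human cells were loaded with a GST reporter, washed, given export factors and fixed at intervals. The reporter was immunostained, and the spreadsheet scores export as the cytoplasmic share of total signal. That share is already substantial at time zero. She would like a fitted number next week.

I should rerun this with 0.01% Triton X-100 in both the loading and export mixes before fitting anything. Cytoplasmic signal at time zero is probably reporter caught on cell remnants, and the spreadsheet counts it as exported. Trace Triton can limit that binding while leaving nuclei able to load.

After loading for an hour at room temperature, I will wash and add 0.1 µM CRM1, 1 µM Ran, 1 µM RanBP1, energy and the Triton. The quantity to fit is nuclear reporter intensity divided by DNA intensity, from at least 30 cells per time point.

A leak would inflate her constant, and the additive has not been widely validated. I therefore want steady nuclear signal without export factors, loading that needs importin and energy, and no entry of reporter-sized dextran. At my last time point, PARP should be inaccessible to antibody in detergent-free staining, with 0.25% Triton as the positive control.

I will also compare background against plain buffer and 1% BSA. That BSA dose is my reserve if nuclei leak. Retreating to 0.1% out of caution could leave the original problem untouched.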